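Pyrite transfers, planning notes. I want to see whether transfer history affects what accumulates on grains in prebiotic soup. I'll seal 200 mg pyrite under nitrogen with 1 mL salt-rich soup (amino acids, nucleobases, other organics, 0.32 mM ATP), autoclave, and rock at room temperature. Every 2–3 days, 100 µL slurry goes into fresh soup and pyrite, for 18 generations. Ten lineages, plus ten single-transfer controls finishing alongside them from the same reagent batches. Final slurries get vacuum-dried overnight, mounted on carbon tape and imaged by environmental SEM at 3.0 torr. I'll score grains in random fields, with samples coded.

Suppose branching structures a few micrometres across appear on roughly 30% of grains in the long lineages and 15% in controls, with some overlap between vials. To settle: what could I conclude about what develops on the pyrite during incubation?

The microscope sees both what formed during incubation and everything left when the soup evaporated. Because the slurry is dried unrinsed, its dissolved salts and organics deposit on the grains, and such mixtures readily crystallise as micrometre-scale branches. Even 1% dissolved solids would give 10 mg of residue per 200 mg of pyrite, ample to account for every structure. Imaging at 3.0 torr does not undo that drying.

Identical drying does not make the difference evidence of growth. Small changes in retained liquid, fine particles, solutes or drying rate could plausibly double the frequency of branching. Transfer history might influence some of these, but only about 1% of the final material predates the last two vials.

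The structures are most likely salt-rich drying deposits, and 30% versus 15% establishes nothing about their development during incubation. At most, a difference that holds across vials shows that the slurries dry differently. Final slurries should be split and either dried directly or drained and briefly rinsed with anoxic water, alongside fresh soup dried immediately on pyrite. Elemental mapping would help identify salts. Branches in the unincubated sample that vanish with rinsing would support a drying artefact, whereas growth would be best shown on grains that have never dried.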